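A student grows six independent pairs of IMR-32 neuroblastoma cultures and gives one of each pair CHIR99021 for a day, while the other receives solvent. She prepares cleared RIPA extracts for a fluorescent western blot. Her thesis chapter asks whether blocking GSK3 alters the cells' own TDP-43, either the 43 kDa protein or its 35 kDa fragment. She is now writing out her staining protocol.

A rushed experiment could report "no effect" although the fragment had more than halved.

**How could that happen?** The popular Proteintech 10782-2-AP can detect intact TDP-43 yet miss the scarce fragment. An overlapping immunogen does not guarantee sensitivity.

**What should she use?** She should start with Abcam ab57105, diluted 1:1,000, overnight at 4°C, and compare unsaturated fragment/full-length signals between treatments.

**What must she verify?** Because findings differ among laboratories, she needs solvent lanes whose fragment could lose over half its signal and remain quantifiable. Otherwise, she should compare both antibodies before interpreting anything.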